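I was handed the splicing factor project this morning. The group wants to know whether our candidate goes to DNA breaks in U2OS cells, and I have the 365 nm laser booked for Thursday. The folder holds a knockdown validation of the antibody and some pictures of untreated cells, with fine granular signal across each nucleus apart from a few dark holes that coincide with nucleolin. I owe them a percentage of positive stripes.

The default would be BrdU, laser, fix and stain. Is there any reason that would mislead me with this RNA-binding protein?

It would if most of the protein sat in nucleoli. That is the trouble with EXOSC10, where the nucleoli outshine everything and probably hold back protein that could otherwise reach the damage. For that I would give 40 nM actinomycin D for an hour beforehand, low enough to inhibit polymerase I while largely sparing polymerase II.

But nucleolin marks the nucleoli, and those are the holes in my pictures. Our factor is already out in the nucleoplasm. I have no nucleolar pool to release, and I would be putting a DNA intercalator into a damage experiment for nothing.

So the default stands. I'll add 10 µM BrdU on Wednesday evening, irradiate on Thursday, and fix at a few times up to and including 30 minutes. After co-staining, I'll count how many γH2AX stripes also carry our factor, in 20–30 cells per preparation, and run the experiment three times.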